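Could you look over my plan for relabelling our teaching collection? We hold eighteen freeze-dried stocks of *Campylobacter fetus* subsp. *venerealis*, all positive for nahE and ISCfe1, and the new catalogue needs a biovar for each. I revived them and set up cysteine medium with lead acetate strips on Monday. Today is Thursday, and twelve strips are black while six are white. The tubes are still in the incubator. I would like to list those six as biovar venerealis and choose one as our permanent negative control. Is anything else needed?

Hold those six labels until Saturday. About a fifth of biovar intermedius isolates have not marked the strip by 72 hours, so your permanent negative control could easily be a slow H₂S producer.

Keep the tubes microaerobic at 37 °C in a sealed container until day five, when most slow producers will have shown themselves. An uninoculated tube should go through the whole incubation, because contamination can imitate a late reaction. If you omitted it, repeat the run with one.

Provided that control stays white, catalogue every stock that blackens its strip on either day as intermedius. Then put the remainder through the published L-cysteine transporter PCR. Intermedius gives 714 bp, whereas venerealis, whose transporter is partly deleted, gives 310 bp. If a white strip comes with the larger product, list the stock as intermedius and record both findings.

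Choose your negative control from stocks with both a white five-day strip and the 310 bp product. Enter the method and incubation time in the catalogue, and mark any negative lacking PCR as presumptive.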